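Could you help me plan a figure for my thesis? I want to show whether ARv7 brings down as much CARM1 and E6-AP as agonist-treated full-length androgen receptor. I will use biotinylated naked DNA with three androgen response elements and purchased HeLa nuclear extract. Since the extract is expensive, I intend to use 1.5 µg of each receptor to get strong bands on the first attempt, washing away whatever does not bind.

Spend your first extract on finding a separate input for each receptor. Your 1.5 µg is reasonable for the full-length protein but probably too much for ARv7, which often works best near 0.25 µg. At about four times its optimum, ARv7 recovers less of both coactivators. The reason is unknown, and your wash will not prevent it.

Run complete pulldowns with 0.0625, 0.25 and 1 µg ARv7, with 0.5, 2 and 8 µg full-length receptor, and with no receptor. Use 2 µg DNA, 1 mg extract, 45 minutes and the same washes throughout. Blot for CARM1 and receptor, go further if an end point is still improving, and check any downturn with a second preparation.

For the figure, do three independent pulldowns with the isoforms side by side, a shared-epitope antibody and a receptor-independent loading control. Show absolute recovery and (coactivator − no-receptor background) / retained receptor, then confirm differences in cells.

This design is workable, but don't describe it as proven more accurate than equal loading. Make the figure with the smallest amount of each receptor that gives its best recovery.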